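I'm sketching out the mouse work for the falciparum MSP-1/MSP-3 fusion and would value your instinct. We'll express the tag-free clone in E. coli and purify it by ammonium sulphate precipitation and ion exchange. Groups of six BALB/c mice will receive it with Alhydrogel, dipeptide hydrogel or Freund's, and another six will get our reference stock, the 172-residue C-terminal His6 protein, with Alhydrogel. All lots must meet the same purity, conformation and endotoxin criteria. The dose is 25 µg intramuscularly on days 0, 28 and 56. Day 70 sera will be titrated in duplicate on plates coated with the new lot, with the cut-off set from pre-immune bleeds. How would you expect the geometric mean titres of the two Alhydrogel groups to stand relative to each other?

Both groups receive essentially the same MSP-1 and MSP-3 sequences, with the same adjuvant, route and schedule, in the same inbred strain. They should therefore see the same B-cell epitopes and get the same T-cell help. Six histidines make up only about 4% of a protein this size, so 25 µg is practically the same molar dose. Misfolding or extra endotoxin could separate two preparations, but your lots must meet the same criteria for both.

I do wonder whether coating with the new lot favours the mice immunised with it. For that to matter, a large share of their antibody would have to recognise something absent from the reference, such as different E. coli contaminants or differently folded protein. With purity and conformation matched, the shared malaria epitopes should dominate the signal, and it would take as much antibody again to move an endpoint by one twofold dilution. Any anti-tag antibodies in the reference group will go undetected, which leaves you comparing just the responses you care about.

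Three doses should bring both groups near their plateau by day 70. Individual mice will probably still differ severalfold, so with six per group, a gap of up to roughly twofold in either direction could easily arise by chance.

I would expect high, comparable geometric mean titres in the two Alhydrogel groups, probably within about twofold of each other, with overlapping individual values.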